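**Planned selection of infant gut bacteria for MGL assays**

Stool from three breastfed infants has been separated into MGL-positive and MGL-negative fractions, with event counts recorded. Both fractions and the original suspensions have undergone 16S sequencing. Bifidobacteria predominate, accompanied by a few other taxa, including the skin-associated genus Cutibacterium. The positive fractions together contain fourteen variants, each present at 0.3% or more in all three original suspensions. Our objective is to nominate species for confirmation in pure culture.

We will use a conventional input filter, retaining variants seen in every infant and above 0.1% in at least two. Additional, unscored candidates would be needed if sorting had repeatedly revealed organisms undetected in the stool, since these can bind specifically even when they resemble contaminants. All fourteen sorted variants clear the filter, however, so none needs separate handling. Cutibacterium will be scored with the rest.

Within each infant, a variant's positive-fraction share will be divided by its input share and multiplied by the proportion of MGL-positive events. We will nominate the highest three-infant means after confirming that scores do not follow input abundance. Where a variant matches several species, each will be cultured.

Flow cytometry will cover the sorting dose and a titration of MGL, with unstained and detection-antibody-only controls. Confirmation will require reduced staining in both a 100 mM GalNAc treatment and a 10 mM EGTA treatment. Negative cultures will be considered inconclusive, as their glycans may differ from those displayed in the infant gut.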